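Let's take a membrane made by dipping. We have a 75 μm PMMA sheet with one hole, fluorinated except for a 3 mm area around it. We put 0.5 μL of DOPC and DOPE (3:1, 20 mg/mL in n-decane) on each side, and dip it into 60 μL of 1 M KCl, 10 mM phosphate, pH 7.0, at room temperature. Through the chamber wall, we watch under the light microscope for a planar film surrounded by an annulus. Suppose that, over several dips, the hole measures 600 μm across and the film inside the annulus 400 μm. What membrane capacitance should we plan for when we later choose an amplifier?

Capacitance depends on the area and thickness of the thinned film. A diameter of 400 μm gives 0.126 mm², or 1.26 × 10⁻³ cm². The surrounding annulus is micrometres thick and contributes almost nothing, so the 600 μm hole is the wrong area to use.

Decane does more than deliver the lipid, since some remains between the leaflets. Could the film be merely a thick oil layer? At 100 nm, it would give only about 25 pF. However, DOPC and DOPE in decane readily thin as solvent drains into the border, and a distinct, reproducible boundary between film and annulus is the usual sign of that transition. A persistently thick film is therefore unlikely. Retained decane does leave the bilayer somewhat thicker, giving roughly 0.4 to 0.5 μF/cm², compared with about 0.7 to 0.9 without solvent.

The PMMA sheet also acts as a capacitor, but at 75 μm it adds only roughly 0.4 pF per mm² wetted on both sides, or around 10 pF here. It tolerates decane, and the fluorinated coating confines the lipid solution without adding appreciable capacitance. The 1 M KCl and phosphate leave these zwitterionic lipids intact and make the electrical double-layer capacitance too large to matter in series.

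The value to plan for is therefore roughly 500 to 600 pF. An amplifier that remains stable with about 1 nF at its input gives sensible headroom for variation between dips and for film expansion under voltage.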